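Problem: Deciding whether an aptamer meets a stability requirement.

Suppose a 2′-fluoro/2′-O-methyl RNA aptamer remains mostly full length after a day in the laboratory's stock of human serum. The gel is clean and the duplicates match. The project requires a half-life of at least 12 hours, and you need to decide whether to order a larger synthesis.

The band fades as serum nucleases cut the RNA, so its persistence reflects the bottle as well as the molecule. Aptamers of this kind that last a day in mild human serum are half gone within minutes to a couple of hours in reactive serum. Donors, processing, storage or contamination may account for the gap. Duplicates from one bottle cannot reveal it.

1. Set your stock beside at least three separate human sera, handled alike and not heat-inactivated.
2. Include a chemically similar reference matched for polyethylene glycol (PEG), such as PEG-free pegaptanib oligonucleotide for an unconjugated candidate. It shows how harsh each serum is, but beating a drug injected into the eye does not establish systemic stability.
3. Incubate both in duplicate at 37 °C, sampling at 0, 0.25, 1, 4 and 24 hours.
4. Estimate half-lives from full-length bands on a denaturing gel, giving lower bounds where over half survives.

With severalfold differences, try retaining the panel and listing each serum's result. With agreement, return to your stock for routine work. Hold the synthesis order until this comparison is done.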